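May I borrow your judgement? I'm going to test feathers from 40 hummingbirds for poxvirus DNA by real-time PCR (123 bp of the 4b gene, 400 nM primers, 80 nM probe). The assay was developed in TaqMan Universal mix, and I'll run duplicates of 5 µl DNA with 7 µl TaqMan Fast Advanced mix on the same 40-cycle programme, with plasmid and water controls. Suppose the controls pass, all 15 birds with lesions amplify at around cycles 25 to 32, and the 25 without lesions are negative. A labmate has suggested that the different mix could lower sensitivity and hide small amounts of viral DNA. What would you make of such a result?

In a TaqMan assay, the primers and probe decide what is detected, while the mix supplies polymerase, nucleotides, magnesium and buffer. Both of these mixes are built for the same probe chemistry, and a 123 bp product is an easy target for either. Fast Advanced is designed to cope with short cycles, so at its normal working strength it has time to spare on your original programme.

How much could the swap hide, then? It might plausibly move the threshold crossing by a cycle or two, in either direction. Your weakest positives appear at about 32, eight cycles before the run ends, so losing a comparable sample would take roughly a 250-fold drop in product. That is hard to square with a passing plasmid control and 15 out of 15 positives from real feather extracts. Both groups also get the same mix, so it can't create a split that follows the lesions. A sample with only a few copies could be missed, but that is true with either mix.

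I'd take the result at face value and keep the Fast Advanced. Poxvirus DNA was detected in feathers from all 15 birds with lesions and none of the 25 without, so feather testing agreed completely with visible disease in these 40 birds.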